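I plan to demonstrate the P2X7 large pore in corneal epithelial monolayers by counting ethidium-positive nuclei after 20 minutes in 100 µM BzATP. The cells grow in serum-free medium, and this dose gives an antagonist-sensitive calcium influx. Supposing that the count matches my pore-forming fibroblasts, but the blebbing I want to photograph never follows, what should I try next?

Your calcium response shows that the receptor is activated, though perhaps not fully, so don't start by blaming weak agonist. Look instead at your reliance on a modest achievement as proof of a greater one. Whenever success has a further requirement, the first sign overcounts it. Mosquitoes kept hot can carry malaria cysts in the gut without the parasites ever reaching the salivary glands.

Your stained nuclei may be like those gut counts, leaving you chasing the consequences of a pore that never opened. Ethidium alone cannot establish that pore, because corneal monolayers can equal fibroblasts in positive fraction while shutting out a bigger dye.

Next, run ethidium and TO-PRO-3 in parallel wells of both cell types, including vehicle and antagonist controls. Film for at least 20 minutes at 37°C and compare onset times. If only the fibroblasts admit TO-PRO-3, even with longer and stronger stimulation, report ethidium permeability without detectable large-pore formation under those conditions.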